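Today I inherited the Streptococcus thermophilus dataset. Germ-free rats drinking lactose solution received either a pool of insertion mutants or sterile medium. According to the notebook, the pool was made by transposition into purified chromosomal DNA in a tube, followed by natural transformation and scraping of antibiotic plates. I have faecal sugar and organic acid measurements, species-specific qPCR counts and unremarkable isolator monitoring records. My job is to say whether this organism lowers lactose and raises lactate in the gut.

I should run the standard comparison of colonised and control rats and credit any clear differences to the S. thermophilus pool. I would hesitate if the mutants had come from a mating, since a living E. coli donor can slip through the selection plates and flourish in an empty gut while the recipient's qPCR looks perfectly normal. These cells took up naked DNA, however. With no donor culture at any stage, that route to a mixed population is closed, and I have no reason to order sequencing on its account.

I will confirm from the counts that the dosed rats were colonised and put lactose and lactate on a per-gram basis. Then I will estimate each group difference and its confidence interval, respecting the cage structure. Those two compounds are my primary outcomes, and the rest will get a multiplicity correction. My write-up will name natural transformation as the construction method and limit the conclusion to rats receiving lactose.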